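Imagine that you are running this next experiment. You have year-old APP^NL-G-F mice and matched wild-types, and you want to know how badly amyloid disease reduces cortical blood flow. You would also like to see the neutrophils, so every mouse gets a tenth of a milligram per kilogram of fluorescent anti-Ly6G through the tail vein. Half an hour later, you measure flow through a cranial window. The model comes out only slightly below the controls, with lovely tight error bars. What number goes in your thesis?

For now, call it the deficit after anti-Ly6G, and say that it probably underestimates the untreated deficit. You may have treated your mice. That dose spares neutrophils but probably makes them less sticky. The amyloid brain has plugged capillaries to reopen, whereas the healthy brain has hardly any. So the same injection can lift one group alone, and tight error bars won't warn you.

Next time, change the order. Measure flow first, count stalls as motionless shadows in dyed plasma, and add the antibody last to identify the cells.

Can you salvage your existing data? Take age-matched mice of both genotypes and follow the same regions from before injection through your imaging period. Include vehicle controls for drift, and test whether the response depends on genotype. Call the fractional rise a in the model and w in the wild-types. Your observed deficit d becomes approximately 1 − (1 − d)(1 + w)/(1 + a). Carry the errors through, and compare that with these animals' baseline deficit.

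Do check this yourselves, because the evidence is slim and laboratories get differing results.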